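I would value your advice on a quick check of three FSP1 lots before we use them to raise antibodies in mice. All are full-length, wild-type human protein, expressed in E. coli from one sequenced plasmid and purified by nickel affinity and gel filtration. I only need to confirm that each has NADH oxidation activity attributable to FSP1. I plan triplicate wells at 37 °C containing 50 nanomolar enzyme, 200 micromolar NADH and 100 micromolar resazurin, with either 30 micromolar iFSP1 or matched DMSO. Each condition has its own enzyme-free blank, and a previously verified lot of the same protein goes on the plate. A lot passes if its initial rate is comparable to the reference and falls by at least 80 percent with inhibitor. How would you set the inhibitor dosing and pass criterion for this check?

The contaminant that could fool you is an E. coli flavoprotein, since even a trace of an active one can pass electrons from NADH to resazurin. Your inhibitor wells address that, because an unrelated bacterial enzyme is unlikely to be strongly blocked by iFSP1. If contaminants supplied much more than a fifth of a lot's activity, it would miss your cutoff. Direct chemical reduction of the dye and any background from the compound are covered by the separate blanks.

Could good FSP1 fail to be inhibited enough? The compound is selective for the human protein, so a mouse version or a binding-site mutant would be a concern, but you have wild-type human protein from a sequenced plasmid. The mice only come in afterward. At 30 micromolar, you have 600 inhibitor molecules per enzyme, so binding will not appreciably lower the free concentration. The exact percentage inhibition depends on potency under your assay conditions, and the verified lot shows you that on the same plate. If solubility or a degraded stock weakened the effect, the reference would fail too, and you would know not to blame the new lots.

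The substrates also leave room to measure a rate. Each enzyme molecule has 2,000 resazurin and 4,000 NADH molecules available. At an illustrative one turnover per second, you would use 3 percent of the dye per minute, giving a few minutes of nearly linear signal for the initial slope you plan to take. A lot with poor folding or little bound flavin might still be fully inhibitable, but its low rate against the reference would expose it.

I would keep 30 micromolar iFSP1 and your existing criterion of a rate comparable to the reference, with at least 80 percent inhibition after blank subtraction. I cannot predict the exact residual activity, but I am confident this will answer your question. A dose series would give you a potency value that has no bearing on whether to immunize, so run the plate as you have designed it.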